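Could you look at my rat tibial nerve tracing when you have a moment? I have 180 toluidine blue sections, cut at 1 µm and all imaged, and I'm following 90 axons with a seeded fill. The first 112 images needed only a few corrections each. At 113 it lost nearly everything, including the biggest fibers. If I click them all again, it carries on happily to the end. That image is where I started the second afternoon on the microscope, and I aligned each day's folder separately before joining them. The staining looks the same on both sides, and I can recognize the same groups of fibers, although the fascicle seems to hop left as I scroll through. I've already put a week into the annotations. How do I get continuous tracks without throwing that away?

Your annotations should be fine. The separately aligned folders almost certainly have an offset, so the seeds from 112 miss their axons in 113.

- Work on a copy, and overlay those two images in Fiji. A uniform shift needs only translation, while a mismatch that varies across the fascicle suggests rotation or changed magnification.
- Mark six to ten widely spaced fibers in both and fit a rigid transform with Landmark Correspondences, or a similarity transform if the scale differs.
- Apply it to every second-day image and its annotations, using nearest-neighbor interpolation for labels to preserve their IDs.
- Join the existing tracks by overlap, then check all 90 matches.

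If the fit remains poor, look for missing sections or a mirrored image. Failing that, pair the IDs by hand using neighboring fibers as landmarks.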